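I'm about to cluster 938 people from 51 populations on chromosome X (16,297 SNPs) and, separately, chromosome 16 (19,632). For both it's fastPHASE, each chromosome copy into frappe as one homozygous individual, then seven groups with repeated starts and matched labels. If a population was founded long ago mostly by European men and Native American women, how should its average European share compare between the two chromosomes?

You would expect a lower European share on X. Women carry two thirds of a population's X chromosomes but only half of its autosomes. If all the founding men were European and all the women Native American, the European share would settle at about one third on X and one half on chromosome 16. A less extreme sex bias would narrow the gap.

Could entering each chromosome as a homozygous individual distort the groups? It would matter if the program treated excess homozygosity as evidence of structure. However, frappe models allele copies as independent draws given an individual's ancestry proportions. Duplicating every allele simply doubles the haploid log-likelihood, leaving its maximum in the same place. Single-copy estimates are noisier, and phasing errors can shuffle ancestry between a person's two copies, but neither should move the population average much. You are also treating both chromosomes alike, with similar marker counts.

The expectation holds: the average European share should be lower on X than on chromosome 16, with a correspondingly higher Native American share.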